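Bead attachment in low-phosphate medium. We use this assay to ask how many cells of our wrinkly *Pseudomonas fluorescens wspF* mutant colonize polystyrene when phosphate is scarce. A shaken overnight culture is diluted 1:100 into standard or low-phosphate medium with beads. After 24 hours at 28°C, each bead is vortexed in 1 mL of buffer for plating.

1. Start at least three cultures from separate wrinkly colonies, with no extra passages. Matrix is costly, so smooth variants, probably suppressor mutants, can spread even overnight.
2. Disperse each inoculum, because sampling around clumps could favor smooth cells. Try sonicating for 10 seconds at 30% amplitude, then check clumping and viability.
3. **Plate both the inoculum and the bead harvest, and count smooth and wrinkly colonies separately.** This step matters most, because attachment does not guarantee purity. Use ancestral colonies of the same age as your reference.
4. For each type, calculate colony-forming units (CFU) per bead as colonies × dilution factor × recovery volume / plated volume. Calling everything wrinkly can overstate that type by roughly half.
5. Report total CFU, wrinkly CFU and smooth / (smooth + wrinkly) for every replicate. Compare starting and final fractions to see when smooth cells accumulated in each medium.

Plan for about 20–40% smooth colonies from beads. That estimate rests on limited evidence, so rely on your own plates for your allele and media.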